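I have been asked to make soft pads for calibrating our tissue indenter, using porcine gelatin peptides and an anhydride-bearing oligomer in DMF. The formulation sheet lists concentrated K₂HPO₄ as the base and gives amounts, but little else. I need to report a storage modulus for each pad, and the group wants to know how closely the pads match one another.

Uniformity will depend on what goes into the tube first. Strong phosphate can drive peptide out of solution, and if I combine everything at once, the pads will start setting around that precipitate and come out soft and irregular. Holding the phosphate until the end would risk this too.

I'll therefore mix it thoroughly with the peptide alone, for no less than 30 s, and keep going until the liquid is transparent. I haven't used this gelatin before, so I'll check that a small aliquot clears. The oligomer goes in last, followed by a 5 s vortex and prompt pouring.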